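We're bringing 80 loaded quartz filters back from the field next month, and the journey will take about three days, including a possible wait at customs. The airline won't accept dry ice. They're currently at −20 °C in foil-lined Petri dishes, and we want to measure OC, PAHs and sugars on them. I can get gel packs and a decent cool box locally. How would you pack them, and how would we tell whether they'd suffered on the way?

Gel packs should be fine for three days if you keep the filters dark, dry and at about 4 °C or below.

1. Wrap the dishes in baked foil and double-bag them with the field blanks.
2. Freeze the packs for 48 hours, prechill the box, and surround the filters with roughly 8 to 10 kg, filling any gaps. Trial it for four days.
3. Put a temperature logger among the filters, and carry customs paperwork.
4. Freeze them on arrival, and let the bags reach room temperature before opening to avoid condensation.

If the logger stayed cold and the filters dry, carry on. Otherwise, suspect light PAHs and volatile OC first, and sugars if damp. Blanks reveal contamination. To measure losses, pack a few spiked filters and compare them with a matching set kept frozen at home.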